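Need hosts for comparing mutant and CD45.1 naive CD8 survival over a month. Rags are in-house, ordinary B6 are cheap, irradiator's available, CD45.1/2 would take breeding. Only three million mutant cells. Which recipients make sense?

I'd use unirradiated CD45.1/2 hosts, since they preserve normal survival conditions and let you distinguish both donors, assuming your mutant is CD45.2. Crossing B6 with CD45.1 gives usable mice in about ten weeks. Give five hosts 500,000 naive cells of each genotype, then count spleen and nodes after CD8 enrichment.

If you can't wait, these are the alternatives:

1. Buy CD45.1/2 mice or ask neighbouring labs for spares.
2. Use B6 with both donors labelled with CellTrace Violet. Naive cells mostly stay bright for a month, though you'll lose mutants that divide extensively. This is my choice if the cells are ready now.
3. Use Rags or irradiated hosts only to study lymphopenic expansion, because the cells will divide and stop being naive. In CD45.2 Rags, CD45.1 CD8s can also outcompete wild-type CD45.2 cells, mimicking a defect.

Save some input mix to normalise the final ratios. For your baseline, run CD45.2 wild-type littermate cells against the same competitor in matched hosts.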